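An interaction can fade when it is tested without the surroundings that normally assist it. I've been reading about EWS/FLI, a cancer protein that switches on genes through short DNA repeats. One mutant barely works on an isolated repeat, yet works well on the natural promoter containing it, possibly with help from neighbouring factors. The repeat's presence doesn't guarantee its usual effect.

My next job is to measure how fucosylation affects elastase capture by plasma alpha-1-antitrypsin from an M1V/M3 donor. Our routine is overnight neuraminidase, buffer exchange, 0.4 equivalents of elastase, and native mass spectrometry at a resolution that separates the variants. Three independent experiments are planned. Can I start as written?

I too would be keeping the element of interest while cutting away its setting, and so risking an underestimate. Core fucose is my repeat, and the sialylated tips are its promoter. It probably acts by repositioning them. Desialylated M1V gives essentially the same binding ratio with or without fucose, so I'd miss a real advantage. No analogy would tell me that M3 lacks the effect even when sialylated.

I must first treat neuraminidase as an experimental variable. Each experiment gets untreated and completely digested aliquots at the same elastase dose. Keeping the variants, 14 Da apart, separate, I'll compare complex-to-free ratios for peaks differing by one fucose. Only the untreated pairs will speak for plasma protein.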